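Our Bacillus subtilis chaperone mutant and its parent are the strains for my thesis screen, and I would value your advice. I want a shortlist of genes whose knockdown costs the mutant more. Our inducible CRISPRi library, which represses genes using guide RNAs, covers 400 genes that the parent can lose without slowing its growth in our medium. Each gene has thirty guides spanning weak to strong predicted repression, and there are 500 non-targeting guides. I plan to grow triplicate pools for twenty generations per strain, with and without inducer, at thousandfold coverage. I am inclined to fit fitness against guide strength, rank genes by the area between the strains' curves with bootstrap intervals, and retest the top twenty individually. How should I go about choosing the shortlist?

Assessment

A chaperone mutant might fold or maintain dCas9 differently, so the same guide could repress to different degrees in your two strains. For genes that limit growth, that would shift the fitness curve sideways and create an area between curves without any real interaction. But the parent can lose these 400 genes without slowing, so its curves should be essentially flat. No change in repression strength can turn a flat curve into a falling one. A drop in the mutant therefore indicates a real additional need, and the thirty guides provide plenty of chances to see it despite imperfect strength predictions.

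Repression also takes time to bite, because existing protein must be diluted or degraded. A slower mutant would lag if the cultures were matched by hours, but yours are matched by generations. Five doublings dilute a stable protein to about 3%, leaving most of the twenty for selection in both strains. Any general burden from inducer or dCas9 is captured by the non-targeting guides, while the uninduced pools help reveal leaky repression.

The populations will be evolving as well. A cell that breaks its CRISPRi system escapes the cost, but starting at one in ten thousand, even a 20% advantage per doubling gives only about a sixteenfold enrichment over twenty generations, which remains well below 1%. A rare suppressor of the chaperone defect could lift one guide in one pool, but hardly thirty guides across triplicates.

Could chance fill the top of the ranking? Thousandfold coverage gives roughly 3% sampling noise per guide at each bottleneck, whereas a 5% growth defect sustained for fifteen generations depletes a guide by about 40%. Worthwhile effects should stand clear, and the bootstrap intervals and individual retests will catch lucky estimates.

Your proposed method should give a trustworthy shortlist, and I am fairly confident of that. Rank by the area between curves in the direction of greater cost to the mutant, and retest the top twenty.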